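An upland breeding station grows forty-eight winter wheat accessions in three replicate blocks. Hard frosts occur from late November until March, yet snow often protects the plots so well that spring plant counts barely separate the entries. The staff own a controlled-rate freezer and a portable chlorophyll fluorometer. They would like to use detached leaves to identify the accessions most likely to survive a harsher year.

Collect visibly sound leaves in late winter, following weeks of frost but preceding spring growth. Freshly hardened leaves look ideal, yet their fluorescence relates only weakly to survival, perhaps because thylakoids must first experience natural freezing.

Bag ten leaves per accession, drawn across blocks, with ice. In darkness, cool them from 0 to −18 °C, hold for four hours, and warm to 2 °C, ramping at 1.5 °C hourly. After 30 dark minutes at room temperature, measure Fo, F300 (300 µs), FJ (2 ms) and Fm under saturating light.

Let VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Hardier accessions show greater trapping, TR = Fo(1 − Fo/Fm), electron transport, TR(1 − VJ), and reaction-center densities, RC = TR × VJ/Mo and RC × Fm/Fo.

Before accepting the ranking, confirm that all four correlate negatively with dissipation, Fo − TR, across that date's accession means. Any positive sign calls for later sampling. The supporting evidence is narrow, so test valuable selections for whole-plant regrowth too.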